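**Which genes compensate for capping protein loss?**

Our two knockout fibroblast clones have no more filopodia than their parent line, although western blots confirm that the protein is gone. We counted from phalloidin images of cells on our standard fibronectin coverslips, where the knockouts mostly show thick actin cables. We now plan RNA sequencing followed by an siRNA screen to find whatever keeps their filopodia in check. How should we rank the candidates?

Thick cables in cells plated only on fibronectin are the clue here. Strong adhesion can hide the filopodia of these knockouts, so there may be no compensating gene to find. Your screen could simply pick out knockdowns that loosen attachment.

Before ranking anything, repeat the count on uncoated glass and poly-L-lysine, with fibronectin alongside. Put the parent and both clones on each, at low density and in the same serum. Once all have attached and the parent has finished spreading, fix gently in warm 4% paraformaldehyde for 20 minutes. Score projected phalloidin stacks, calculate knockout minus parent within each surface, and compare those differences. Add vinculin staining to look for enlarged adhesions, and film the loosely attached cells to exclude retraction fibers.

If extra filopodia emerge on the weaker surfaces, your question becomes how adhesion suppresses them. Raised membrane tension is one proposal, though it remains unverified. If no surface reveals an excess, a search for compensation is much easier to justify.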